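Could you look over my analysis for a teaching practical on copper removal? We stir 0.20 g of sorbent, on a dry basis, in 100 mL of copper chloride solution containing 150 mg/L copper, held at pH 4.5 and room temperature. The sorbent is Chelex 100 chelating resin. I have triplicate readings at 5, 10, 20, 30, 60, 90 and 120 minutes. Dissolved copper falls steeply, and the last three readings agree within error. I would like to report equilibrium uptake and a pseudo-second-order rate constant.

Your data are suitable for the ordinary analysis. Short tests can overstate equilibrium uptake when the sorbent transforms in solution and lets go of weakly held metal. The framework ZIF-8, for instance, can end roughly 20–25% below its 30-minute copper uptake, although findings vary among laboratories and anyone using it should check with readings out to 24 hours.

You are using Chelex 100, which chelates copper strongly and stays intact at this pH and temperature. That cause of release is absent, so proceed as planned.

1. Convert each reading to uptake with q = (C₀ − Cₜ)V/m. Here C₀ is 150 mg/L, Cₜ is the measured concentration, V is 0.100 L and m is 0.20 g.

2. Average the 60, 90 and 120 minute values for each replicate, and report their mean and spread as equilibrium uptake.

3. Fit t/q = 1/(kqₑ²) + t/qₑ. Equilibrium uptake qₑ is the reciprocal of the slope, and the rate constant k is the slope squared divided by the intercept.

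4. Inspect the residuals as usual, and confirm that qₑ matches your plateau.

State the dose, starting concentration, pH and temperature beside the results.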